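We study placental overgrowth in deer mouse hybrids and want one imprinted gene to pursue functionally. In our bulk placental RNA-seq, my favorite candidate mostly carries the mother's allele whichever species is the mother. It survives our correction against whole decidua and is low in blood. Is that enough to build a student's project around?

It is not enough yet. Maternal cells lining the invasion front cling to dissected placentas, but whole decidua dilutes their distinctive transcripts. Your correction could work for nearly every other gene and still miss this one, leaving exactly your pattern.

Have the student probe intact implantation sites for the RNA. If maternal cells next to trophoblast express it, your ratio cannot settle the question, regardless of any fetal staining. Next, quantify both alleles in genotype-checked trophoblast cultures from each cross. Commit to the project only if the bias persists there, and call its imprinting status unresolved meanwhile.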